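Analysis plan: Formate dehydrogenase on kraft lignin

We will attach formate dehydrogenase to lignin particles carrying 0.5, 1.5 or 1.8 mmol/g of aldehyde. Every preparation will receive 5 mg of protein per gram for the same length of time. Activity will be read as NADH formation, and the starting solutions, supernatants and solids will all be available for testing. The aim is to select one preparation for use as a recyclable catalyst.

The natural first choice is the lowest density that binds all the enzyme, since fewer bonds should mean less distortion. Lignin, however, adsorbs protein unaided, and its uncovered hydrophobic surface probably causes more damage than additional bonds do. Complete binding can therefore conceal severe inactivation.

Our default will be 1.5 mmol/g, and the deciding outcome will be activity per gram of washed solid. We will also report:

- Yield = (offered activity − supernatant activity) / offered activity.
- Recovery = bound specific activity / free specific activity.

A portion of each carrier will be reduced with sodium borohydride before meeting the enzyme, to measure noncovalent uptake. If that uptake is strong while yield is high and recovery poor, we will mask the surface with polyethyleneimine, or with periodate-oxidized grafted glucosamine if attachment must stay covalent. The selected catalyst must remain active through repeated reactions.

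Support for the density effect comes from a single enzyme and fixes no optimum, so our own ranking will override the default.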